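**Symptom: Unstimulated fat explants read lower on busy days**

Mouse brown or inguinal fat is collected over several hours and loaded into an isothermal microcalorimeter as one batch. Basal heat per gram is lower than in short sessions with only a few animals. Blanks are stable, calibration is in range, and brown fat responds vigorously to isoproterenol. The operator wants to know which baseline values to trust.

**Likely cause:** Find out whether the tissue waited on ice. Cold holding depresses basal heat in both depots. Brown fat can lose roughly half, even in the mitochondrial preservation buffer BIOPS, and warming during equilibration does not reverse the loss. The mechanism is unknown.

The vigorous response offers no reassurance. Stimulated output is largely preserved in chilled brown fat, so a true doubling can look like a tripling. Repeat affected basal and fold measurements with new tissue.

**Remedy:** Stop cooling the explants. They can wait in warm nutrient medium without detectable rundown.

1. Before dissection, bring high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C.
2. Cut about 4–22 mg of brown fat or 40–175 mg of white fat per piece. Keep the inguinal sampling site consistent, and spread groups evenly through the dissection order.
3. Submerge the pieces immediately and maintain 37 °C until loading, for no longer than six hours. This is the decisive step.
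4. Weigh each piece and transfer it to assay DMEM at a fixed total volume. For 200 µL, the medium volume in µL is 200 minus the tissue mass in mg.
5. Add any agonist immediately before sealing, then allow about 45 minutes to equilibrate.
6. Subtract medium-only blanks and express heat per gram over a common interval that ends before the cumulative curves level off. Inguinal fat can plateau in long runs.

**Verification:** Include comparable tissue from the start and the very end of the session. Within each depot, calculate the held-to-fresh ratio of basal heat per gram. Look for a value near one, with a confidence interval that rules out important losses.

**Cautions:** The evidence is sparse, and the BIOPS and agonist behavior is known only for brown fat. Gonadal fat is more variable. Room temperature, longer waits and human tissue all need validation. Cold BIOPS can still be used for mitochondrial respirometry.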